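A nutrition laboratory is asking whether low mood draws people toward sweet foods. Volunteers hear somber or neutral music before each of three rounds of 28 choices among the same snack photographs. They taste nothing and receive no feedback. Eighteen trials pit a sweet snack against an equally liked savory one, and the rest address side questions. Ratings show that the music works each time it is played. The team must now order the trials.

Question 1. Where do the eighteen sweet-versus-savory trials belong?

They belong in round one, which should supply the primary group comparison. Side questions can wait.

Question 2. Why not use six per round, given that the music keeps working?

Music may renew reported sadness while its effect on choices falls steeply. Averaging three rounds could sacrifice a third to a half of the initial effect.

Question 3. What would justify spreading them?

The evidence for fading is slim, so a pilot showing steady group differences in snack choices across rounds would justify it. Ratings alone would not.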